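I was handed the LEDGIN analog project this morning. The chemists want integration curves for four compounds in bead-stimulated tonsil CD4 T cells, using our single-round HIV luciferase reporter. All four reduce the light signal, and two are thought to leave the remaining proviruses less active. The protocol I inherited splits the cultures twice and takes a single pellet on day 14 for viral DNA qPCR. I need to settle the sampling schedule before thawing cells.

Two weeks would clear unintegrated DNA, but it also gives expressing cells time to be outgrown. My controls could lose proviruses while silenced ones stay, making those two analogs look weak or even stimulatory. I will build the curves from day 3 treated/vehicle ratios, using nested Alu-LTR qPCR per single-copy gene so that only integrated DNA counts. Then I will resample on day 7 and compute late/early copies. If that ratio grows with dose, late counts reflect selection. The outgrowth explanation is inferred from few donors, so I want my own check.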